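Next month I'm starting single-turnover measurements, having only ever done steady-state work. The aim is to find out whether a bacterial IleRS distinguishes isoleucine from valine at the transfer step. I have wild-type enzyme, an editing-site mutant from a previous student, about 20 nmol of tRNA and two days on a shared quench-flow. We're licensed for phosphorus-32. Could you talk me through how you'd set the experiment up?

I'd mix excess enzyme adenylate with limiting labelled tRNA and compare both amino acids on the editing mutant, since wild type destroys Val-tRNA. Include wild type with isoleucine to check whether the mutation itself slows transfer. The usual CP1 aspartate-to-alanine substitution can, depending on the orthologue, so comparing valine on the mutant with isoleucine on wild type could falsely suggest discrimination.

Beforehand, sequence the mutant, titrate active sites and confirm loss of deacylation. Label the tRNA's terminal adenosine using CCA-adding enzyme and alpha-phosphorus-32 ATP, then check its charging plateau. Make sure your valine is free of isoleucine, because traces compete effectively.

In one syringe, put 10 µM enzyme, 2 mM ATP, pyrophosphatase and either 1 mM isoleucine or 20 mM valine. In the other, put 1 µM refolded tRNA. Use pH 7.5 buffer with 10 mM magnesium chloride at 37 °C. Forming adenylate in place avoids losing the labile valyl complex on a spin column. At 20 µL per shot, 200 shots use 4 nmol of tRNA, plus dead volume.

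Take about twelve points from 5 ms to 10 seconds, which allows for a severalfold slower mutant, quenching in 0.4 M sodium acetate, pH 5, with 0.1% SDS. Digest with P1 nuclease, separate on PEI-cellulose and fit the aminoacylated fraction to an exponential.

Use day one to find the plateaus and confirm that doubling enzyme leaves the rates unchanged. Book day two several days later for triplicates, so you can read the plates first.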